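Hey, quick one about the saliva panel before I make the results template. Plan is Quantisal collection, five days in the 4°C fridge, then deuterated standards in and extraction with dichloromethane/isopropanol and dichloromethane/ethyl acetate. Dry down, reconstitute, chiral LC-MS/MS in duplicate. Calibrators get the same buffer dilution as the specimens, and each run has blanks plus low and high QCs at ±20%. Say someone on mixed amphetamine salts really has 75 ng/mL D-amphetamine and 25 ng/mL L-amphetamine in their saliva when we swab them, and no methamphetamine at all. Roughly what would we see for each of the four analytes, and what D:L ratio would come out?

This workflow relies on analytes that survive storage, come off the collection pad and extract as free bases. Quantisal was designed for drugs in oral fluid, and amphetamine is a stable, small basic amine that suits it well.

Loss during the five days deserves consideration because the deuterated standards are added afterwards and cannot correct it. However, amphetamine has no readily hydrolysed group, and it is refrigerated in preservative buffer. Storage and pad losses should be roughly ten percent or less, within the ±20% tolerance. They should also affect both enantiomers equally, and racemisation is negligible under these conditions.

Free-base amphetamine can evaporate during drying, but by then the standards are present and track the loss. Matching the calibrators' buffer dilution means that results already represent neat saliva, with no further correction needed.

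The template should therefore expect about 75 ng/mL D-amphetamine and 25 ng/mL L-amphetamine, or roughly 60–90 and 20–30 ng/mL using the QC tolerance as a guide. Both D- and L-methamphetamine should be reported as not detected. The D:L ratio should be about 3:1, consistent with mixed amphetamine salts.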